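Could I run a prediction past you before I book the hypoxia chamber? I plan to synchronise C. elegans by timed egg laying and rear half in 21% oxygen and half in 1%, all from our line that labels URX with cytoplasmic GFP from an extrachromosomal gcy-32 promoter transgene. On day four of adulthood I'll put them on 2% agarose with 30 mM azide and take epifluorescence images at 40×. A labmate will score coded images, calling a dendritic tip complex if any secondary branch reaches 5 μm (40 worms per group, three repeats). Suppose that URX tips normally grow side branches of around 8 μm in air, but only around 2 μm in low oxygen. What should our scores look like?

If I picture myself as a URX neuron in one of these worms, I spend days either tonically active in air or largely quiet at 1% oxygen. That level is low enough to silence my oxygen response but well above the near-anoxia that arrests development, so my worm still grows up, perhaps somewhat later. Provided adulthood is counted from each group's own L4 stage, I have had comparable time to branch.

Then the chamber opens, and I sense air within seconds. Am I still a low-oxygen neuron when photographed? My calcium has changed, but my shape is what gets scored. To cross the threshold, I would have to add about 3 μm during picking and mounting, when air-reared branches have had days to reach 8 μm. Minutes of exposure, including brief plate transfers, are unlikely to do that. Azide then shuts down my respiration. A long wait on the pad could make me bead, but prompt imaging should catch my branches intact.

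I also wonder about my load of GFP, since extrachromosomal arrays vary in expression and could affect branch growth or visibility. But both groups inherit the same array, so any quirk of the line is shared, and mosaic loss mostly leaves me unlabelled and unscorable. To fake the difference, hypoxia would have to dim me enough to hide most of an 8 μm branch. GFP needs oxygen to mature, but 1% over several days should be ample, and both lengths are resolvable at 40×.

So I expect most air-reared tips to score complex and most low-oxygen tips to score simple. As a rough guess, that means 30 to 38 of 40 complex in air and 0 to 8 of 40 at 1% in each repeat, depending on the spread of branch lengths. I would book the chamber.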